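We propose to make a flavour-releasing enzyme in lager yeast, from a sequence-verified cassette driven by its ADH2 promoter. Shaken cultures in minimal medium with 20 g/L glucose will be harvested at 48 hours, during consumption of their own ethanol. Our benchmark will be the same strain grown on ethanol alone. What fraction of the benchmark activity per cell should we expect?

A faulty construct would be the common fear, but sequencing covers that. I am more interested in two groups that finish in similar conditions after arriving by different routes. Organisms do not reset on arrival. Mice that watch others learn to fear a tone acquire that fear less well themselves if housed alone from the day before watching, although nobody knows why.

Here the distinguishing experience is running out of glucose. I suspect that your batch will fall well below the benchmark, and that you might blame the enzyme.

In baker's yeast, strength on ethanol does not predict strength after that transition, and ADH2 gives roughly a thirtieth as much in minimal medium. The evidence is slim and the cause uncertain, so do not adopt that fraction for lager yeast. Measure it by splitting one stock between both regimes. Also follow SSA1, HXT7 and ADH2 reporters through the glucose batch. In baker's yeast, SSA1 peaks near 48 hours and HXT7 near 24, so SSA1 is the first candidate for your harvest.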